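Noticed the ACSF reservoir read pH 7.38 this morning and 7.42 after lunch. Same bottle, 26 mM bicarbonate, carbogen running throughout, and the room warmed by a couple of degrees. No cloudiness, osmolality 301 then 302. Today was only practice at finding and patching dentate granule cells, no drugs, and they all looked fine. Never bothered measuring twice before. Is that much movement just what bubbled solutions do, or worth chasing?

That's normal, and not worth chasing. Both readings are right for 26 mM bicarbonate with carbogen. Warming drives off a little CO2 and nudges the pH up, and small changes in bubbling or ordinary meter error easily cover the rest. Your osmolality is steady and the cells were happy.

Keep the bottle loosely covered and bubble for 15 to 20 minutes before use. If you do measure, read it promptly, since a sample loses CO2 in air. I'd only check the gas and meter calibration if it kept moving outside about 7.3 to 7.5. Carry on patching.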